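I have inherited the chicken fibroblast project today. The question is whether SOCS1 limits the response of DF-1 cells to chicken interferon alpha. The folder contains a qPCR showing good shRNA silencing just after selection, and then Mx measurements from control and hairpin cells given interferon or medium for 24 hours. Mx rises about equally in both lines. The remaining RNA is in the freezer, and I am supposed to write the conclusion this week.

My conclusion depends on the lines still differing in SOCS1 while they responded, and nothing in the folder shows that. A stimulus can return a silenced transcript to control levels. Checking inducibility in control cells won't settle it, since recovery can happen in the hairpin line alone. Support for this comes from limited mRNA work with transfected DNA, so I shouldn't assume it happens with interferon.

I'll thaw all four sets of RNA and measure SOCS1, Mx and a stable reference together. With ΔCq defined as gene minus reference, the SOCS1 fraction left is 2^−(ΔCq_hairpin − ΔCq_control). I need that once for medium and once for interferon. I'll also fit the line-by-interferon interaction on each gene's ΔCq and plot against untreated controls.

A fraction climbing toward 1 means I write "inconclusive" and propose a SOCS1 knockout, with overexpression as the opposite test. Sampling more times and doses might also reveal a usable window. If the protein proves low throughout, I'll turn to saturated Mx, bypass, redundant regulators or no true effect.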